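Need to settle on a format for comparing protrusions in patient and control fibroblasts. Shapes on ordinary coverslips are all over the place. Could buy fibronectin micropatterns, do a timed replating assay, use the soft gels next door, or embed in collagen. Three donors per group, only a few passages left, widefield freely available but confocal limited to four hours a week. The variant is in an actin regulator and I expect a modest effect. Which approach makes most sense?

I'd buy the fibronectin micropatterns. With a modest effect, variation in cell shape is your main obstacle, and patterns remove much of it while keeping the cells flat enough for widefield. They also need few cells.

Choose crossbows, which give each cell a defined protrusive front. Human fibroblasts are large, so pilot areas of roughly 1,100 to 2,500 µm² on a spare control line and pick one they fill comfortably.

- Freeze some of every line now, and compare at matched passage, since senescence could easily swamp your effect.
- Seed around 5,000 to 10,000 cells per cm², gently rinse off unattached cells after 20 to 30 minutes, and fix at about four hours in warm 4% PFA.
- Stain with phalloidin and DAPI, adding cortactin if lamellipodia are the interest. Image about 50 single, fully spread cells per donor, blinded, on each of three days with all six lines together.
- Choose one primary measurement beforehand, such as filopodia per length of front edge. Also record the fraction that fail to fill the pattern, since excluding them could hide the phenotype.

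If filopodia are your readout, also plate spare cells from all six lines on poly-L-lysine or bare glass, and fix them gently. Fibronectin can mask extra filopodia in fibroblasts lacking capping protein, which build stress fibers and large adhesions on it instead. That may not apply to your variant, but score these coverslips before accepting a negative result.

Timed replating is the best fallback, and the better first choice if you expect the variant to alter protrusion speed or the patterns will take weeks to arrive. Plate on 10 µg/mL fibronectin and fix at 15, 30 and 60 minutes, or film spreading on the widefield. It is cheap enough to run with leftover suspension from each pattern experiment.

Soft gels make sense if you specifically suspect a mechanosensing defect. I'd skip collagen embedding, which adds shape variation and would exhaust your confocal time.

Your sample size is three donors per group however many cells you image, so plot and analyze donor means, and accept that a modest effect may miss significance. If the patients all shift the same way, reproducing it with the variant in an immortalized line will add more than further imaging.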